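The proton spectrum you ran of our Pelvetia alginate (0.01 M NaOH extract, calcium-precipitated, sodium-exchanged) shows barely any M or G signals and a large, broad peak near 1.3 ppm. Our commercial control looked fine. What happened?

Most likely the sample contains more fucoidan than alginate. A large, broad peak near 1.3 ppm is typical of fucose methyl groups, and Pelvetia is very rich in fucoidan. NaOH at 0.01 M will extract it, but is easily neutralised by the weed and releases little calcium-bound alginate. Calcium precipitation is not selective, so a pellet containing fucoidan and salts can still form, even without ethanol. The good control makes an instrument problem unlikely.

Two other causes are worth checking:

- Incomplete sodium exchange could be hiding alginate, because gelled or undissolved chains give almost no signal. Suspect this if the sample is cloudy or lumpy in water. Wash it with 0.1 M HCl, then redissolve it by neutralising with NaOH. This could be happening alongside the fucoidan problem.
- Lipid also appears near 1.3 ppm, usually with a smaller peak near 0.9 ppm. An ethanol or acetone wash should remove it.

The quickest check is FTIR on the remaining solid beside your control. Fucoidan gives a strong sulfate band around 1220 to 1260 cm⁻¹ and another near 820 to 850, while alginate is dominated by carboxylate bands near 1600 and 1410. You can also drip a 1% solution into 2% calcium chloride, where good sodium alginate gels at once. If the result is unclear, an HSQC spectrum will separate fucose methyls, at about 16 ppm in carbon, from lipid chains at about 30. To find the actual alginate content, have a portion hydrolysed and its M, G and fucose measured by ion chromatography.

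For the next batch, start from milled weed, or the extracted residue if you kept it, since the alginate is probably still there. Wash with ethanol, then twice with 0.1 M HCl for an hour to remove calcium and much of the fucoidan. Extract with 2 to 3% sodium carbonate at 60 °C for two to three hours and clarify. Acidify to pH 1.5 to 2, wash the alginic acid, redissolve at pH 7 and precipitate with ethanol.

Send us about 20 mg once it passes the gel test. Don't quote an M/G ratio or alginate yield from the present material, and record its weight as "CaCl₂-precipitated solids, alginate content undetermined".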